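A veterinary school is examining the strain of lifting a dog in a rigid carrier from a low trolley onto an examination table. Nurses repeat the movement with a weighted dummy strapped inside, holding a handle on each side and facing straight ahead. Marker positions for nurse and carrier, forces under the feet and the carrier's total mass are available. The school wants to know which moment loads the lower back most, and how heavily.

Start with the carrier at rest on the trolley. As the nurse pulls, the trolley's upward force N falls from the full weight to zero, although the markers barely move. With mass m, upward acceleration a and g = 9.81 m/s², vertical balance gives the downward load on each hand as

H = [m(g + a) − N]/2.

An estimate from mass and motion assumes N = 0, so it overloads the two hands by a total of N. The same happens on the table. This excess acts well in front of the spine, and the back muscles oppose it through short lever arms, magnifying it at the joint. Spinal peaks thus tend to come out high, by as much as a quarter, and displaced towards pickup or placement.

Cameras cannot recover N, so the school's question calls for six-axis load cells in both handles, sampled together with the foot forces. Use the carrier markers to express forces, moments and application points in laboratory coordinates. Drive the entire cycle with those loads, adding no carrier mass.

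For recordings without sensors, the same balance shows where to be careful. Find pickup and placement from carrier height, allowing that it can move while partly supported. Divide the interval into four. N belongs to the first and last quarters, so read their peaks separately and regard them as provisional even when smooth.

The force plates never feel the excess load. It therefore reappears as a vertical pelvis residual, a fictitious force that keeps the model balanced. Its maximum should be under 5% of maximum net external force, and likewise for the root-mean-square values. Give priority to the maximum, because averaging buries short spikes, and distrust loads that coincide with one.

The middle half is more trustworthy but may miss the worst moment. Present unverified transfer peaks as probably high and uncertain in timing. Other groups' findings are inconsistent, so check with instrumented lifts before consulting injury limits, and apply no blanket discount.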